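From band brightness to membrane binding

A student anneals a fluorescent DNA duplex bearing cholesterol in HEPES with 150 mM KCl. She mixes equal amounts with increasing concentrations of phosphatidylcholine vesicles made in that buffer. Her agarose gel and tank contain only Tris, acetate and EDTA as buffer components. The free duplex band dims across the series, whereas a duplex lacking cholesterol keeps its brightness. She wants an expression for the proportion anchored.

Divide each free-band intensity, I, by the intensity without lipid, I₀, after subtracting background. This ratio gives the proportion still free, for the following reason.

Each lane receives a total amount T of duplex. An amount B stays with the slowly moving vesicles, leaving T − B in the free band. With a linear detector of sensitivity k, I = k(T − B) and I₀ = kT. It follows that B/T = 1 − I/I₀.

B includes DNA held on vesicles by any mechanism. When magnesium is present, as in most origami buffers, it can bridge DNA to the headgroups and make B exceed the anchored amount. It must then be removed from the samples, gel and tank. Here the incubation salt is KCl and the electrophoresis buffer has no divalent metal, so that contribution is absent. She can apply the formula directly, with no buffer exchange.

Experience with such assays is uneven across labs, so anyone repeating this should verify, as she did, that DNA without cholesterol is unaffected by the highest lipid concentration.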